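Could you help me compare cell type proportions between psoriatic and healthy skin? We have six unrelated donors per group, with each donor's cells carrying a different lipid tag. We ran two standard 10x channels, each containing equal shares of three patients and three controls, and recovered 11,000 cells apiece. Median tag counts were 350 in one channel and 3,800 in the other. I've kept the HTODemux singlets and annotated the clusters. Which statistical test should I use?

Use a donor-level test, but first revisit which cells you kept. With thousands of tag counts per cell, HTODemux can misclassify many singlets as doublets, despite refitting its cutoffs. GMM-Demux shares this weakness. Your deeper channel may have lost good cells, and any unevenness in that loss across cell types would distort your proportions.

1. Restore all cell-containing barcodes and assign each channel with deMULTIplex2 or demux_tags from CellBouncer. These hold up as depth increases, so make this your priority. Don't top up the shallower channel just to match, since about 100 counts usually suffices unless tags are noisy.

2. Compare old and new doublet fractions with D × (1 − Σp²). Here p is each donor's share, and D is 0.8% per thousand recovered cells. Both channels should be near 8.8% × 5/6, or 7.3%, whatever their depth.

3. Make three random draws of tag reads at each of 0.1%, 1%, 5%, 20% and 50%. Apply HTODemux and the new caller to the same barcodes throughout, including at full depth. Doublets that keep rising beyond 7.3% are probably errors. Support for this effect is limited, so I can't predict its size in skin. Repeat this if you ever resequence.

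4. Run several genotype demultiplexers on the expression reads, and measure precision and recall against their consensus. Tabulate rejected cells with a single genotype by donor and cell type to see what was lost.

5. Make sure the new calls have neither implausibly few doublets nor many unassigned cells. Relaxed hashedDrops and hashSolo can let doublets into your clusters, and default hashedDrops can drop good cells. If HTODemux is mandatory, thin its input or raise its positive threshold, then recheck.

6. Recluster the validated singlets and count cell types per donor. Test transformed proportions with propeller, including disease and channel in the design, and control the false discovery rate across cell types.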